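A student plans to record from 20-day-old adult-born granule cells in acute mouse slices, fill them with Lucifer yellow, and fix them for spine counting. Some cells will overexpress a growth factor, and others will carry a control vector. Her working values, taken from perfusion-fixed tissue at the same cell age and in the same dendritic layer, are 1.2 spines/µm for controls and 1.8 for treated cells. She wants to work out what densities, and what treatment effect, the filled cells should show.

A spine is counted only if it is present at fixation and visible afterward. Write the measured density as M = D × s × v, where D is the density in the living animal, s is the proportional change during preparation, and v is the fraction detected.

For matched cells, D is the same in both preparations. Dividing filled density F by perfused density P therefore cancels it:

k = F/P = (s_filled/s_perfused) × (v_filled/v_perfused).

One might expect k to exceed 1, because bright dye improves detection and slicing can add spines in CA1. However, v cannot exceed 1, and the CA1 gain concerns unpatched cells of another type. Immature granule cells can show nearly half as many spines again missing after filling, leaving a little over half the perfused density despite intense labeling. This points to s. Retraction of new spines is a plausible but unproven cause.

The procedure follows from the equation.

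1. Predict F = kP, starting with k = 0.56. The student should expect about 0.67 and 1.01 spines/µm.
2. Allow for k between roughly 0.4 and 0.75, and more widely across protocols. The evidence is sparse and covers only young granule cells.
3. Estimate k in a pilot as mean F divided by mean P, standardizing time since slicing, filling duration and fixation.
4. Compare groups within one preparation. If they share k, it cancels from their ratio, which stays at 1.5. Check that the ratios agree, and never pool preparations.
5. Calculate power from the smaller difference. Subtraction retains k, so 0.60 becomes about 0.34.
6. Locate changes in s by imaging unpatched labeled cells in the same slices. A shortfall against perfused tissue implicates slicing or fixation, and a further shortfall in filled cells implicates patching or filling.
7. Control v by using the same marker at comparable brightness in the groups being compared, since dim labeling also lowers counts.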